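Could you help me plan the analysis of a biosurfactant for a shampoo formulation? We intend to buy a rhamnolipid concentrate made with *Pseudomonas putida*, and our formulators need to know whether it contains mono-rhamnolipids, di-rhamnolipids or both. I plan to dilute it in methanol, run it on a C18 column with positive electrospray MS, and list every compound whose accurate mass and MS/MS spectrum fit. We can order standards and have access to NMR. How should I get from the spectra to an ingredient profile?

Compare each di-rhamnolipid's retention time with that of the mono-rhamnolipid bearing the same chains before listing it. In extracts of an Arctic *Pseudomonas* strain, weak di-rhamnolipid signals coelute with these partners, yet NMR of the purified peaks shows only mono-rhamnolipid. Rhamnose may be transferred during electrospray, although that is unproven. Accurate mass and MS/MS cannot establish that a molecule was in your bottle, and treating the lighter ion as a fragment could erase your main ingredient.

The effect isn't established for your material, so start with this check:

1. Choose a gradient that separates mixed mono- and di-rhamnolipid standards.
2. Inject the mixture and your concentrate at similar mono-rhamnolipid loading.
3. Overlay m/z 527.319 and 673.377, the sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10. A small 673 signal beneath the resolved mono-rhamnolipid standard indicates that your instrument makes that ion.
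4. Overlay the concentrate's other same-chain pairs, 146.058 Da apart.

Count any di-rhamnolipid with its own peak at its standard's retention time. Where a weak signal lies only beneath its partner, list the mono-rhamnolipid and flag the heavier ion as a suspected artifact.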